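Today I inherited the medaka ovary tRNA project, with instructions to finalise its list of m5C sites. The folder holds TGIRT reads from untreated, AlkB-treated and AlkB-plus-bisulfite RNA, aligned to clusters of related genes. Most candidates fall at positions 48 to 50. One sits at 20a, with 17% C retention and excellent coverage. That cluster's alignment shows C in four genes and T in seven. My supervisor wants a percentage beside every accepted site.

I need to account for those seven T genes first. Their transcripts could carry acp3U at 20a, which resists AlkB and often comes out of TGIRT sequencing as C. Extra coverage would only measure that error more precisely, and scaling up for dilution would magnify it.

I will assign reads using differences elsewhere in the tRNA. Sorting on 20a would put the miscalled reads straight into the C group. The AlkB-only library then gives me f, the expressed share encoding C, which need not be four elevenths. It also gives e, the frequency with which U members read as C. Without methylation, I expect retention near (1−f)·e.

Comparing against untreated RNA will help. Mismatches at U that outlast AlkB suggest acp3U, while mismatches at C that disappear suggest m3C. Both could be present.

The site earns a percentage only if retention clearly beats that expectation or holds up in independently identified C members. Failing that, I will omit it and note probable misincorporation at a modified uridine, with acp3U inferred but unconfirmed.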